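A blank jaw in a stained mouse embryo is easily misread as a gene not yet switched on. Thin frozen slices can reveal RNA that whole embryos conceal, possibly because probes struggle to enter dense tissue.

Protein chemists face a related puzzle. Protein clumped on beads yields fewer identifications after cool overnight digestion than after a brief hot protocol, possibly because the clumps exclude the enzyme. Both measurements seem to depend on access as much as on abundance.

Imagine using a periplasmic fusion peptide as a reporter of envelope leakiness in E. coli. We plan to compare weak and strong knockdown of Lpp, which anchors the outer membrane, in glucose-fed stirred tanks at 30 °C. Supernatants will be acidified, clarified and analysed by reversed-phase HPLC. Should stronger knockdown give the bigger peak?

The treatment being compared could also change how reachable the reporter is. Strongly depleted cells shed membrane vesicles, which probably shield peptide from acid as dense tissue may shield RNA from probes. Their peak could be the smaller one, making the leakier cells look tighter.

After strong knockdown in tanks, this assay can miss almost all extracellular peptide, even though it works in microtiter plates and detects added standard. Measure release by heating whole supernatant with the detergent SDS and running it on a Tricine gel, which resolves small peptides, beside known amounts of purified product. Use HPLC for the comparison only once it agrees with the gel throughout real runs at both knockdown strengths.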